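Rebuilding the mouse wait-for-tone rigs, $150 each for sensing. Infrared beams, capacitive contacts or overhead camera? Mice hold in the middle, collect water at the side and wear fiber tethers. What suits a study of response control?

I'd use infrared beams at both the center and side ports. Response control depends on knowing exactly when the mouse leaves the hold, and beams give you millisecond timing without requiring steady contact. Three pairs, a microcontroller and printed mounts should fit within $150 per rig.

Put the center beam about 2 to 3 mm inside a shallow port, with an open or flared top so the ferrule and fiber clear the wall. Try one rig with an implanted, tethered mouse before building the rest, because an awkward posture or cable tug can look like impulsivity. Support the tether from above, and use recessed 940 nm emitters with daylight-filtered detectors. Check for false triggers with the optical stimulation or excitation light running.

Log every raw beam transition on the microcontroller that triggers the tone, and send a sync pulse to your fiber system. Start by counting a withdrawal only once the beam has been clear for 20 to 30 ms, but timestamp it from the start of that gap, so brief flickers don't abort trials or inflate reaction times. Keep center exit and side entry separate to distinguish response initiation from movement time, and measure the actual tone delay once with a microphone.

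Score quick withdrawals and returns before the tone separately from early side entries. These canceled responses can be more frequent and reveal differences that side entries miss, especially at long holds. To capture repeats, let withdrawal pause the timer without ending the trial. Their value is uncertain in mice or with penalized exits, so plot both measures against hold length in your pilot.

Capacitive sensing is the better choice for counting licks, so add it at the spouts if anticipatory licking matters. It is less dependable for holds because water and changing contact shift the signal, and it can add artifacts if you later record electrically. An overhead camera wins when the hold means staying in a floor zone, or when posture matters, but 30 frames per second gives only 33 ms resolution and the tether can obscure the head. With leftover money, I'd add a cheap camera with a sync LED in view, just to check that early exits are real withdrawals and that your filter isn't erasing brief ones.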